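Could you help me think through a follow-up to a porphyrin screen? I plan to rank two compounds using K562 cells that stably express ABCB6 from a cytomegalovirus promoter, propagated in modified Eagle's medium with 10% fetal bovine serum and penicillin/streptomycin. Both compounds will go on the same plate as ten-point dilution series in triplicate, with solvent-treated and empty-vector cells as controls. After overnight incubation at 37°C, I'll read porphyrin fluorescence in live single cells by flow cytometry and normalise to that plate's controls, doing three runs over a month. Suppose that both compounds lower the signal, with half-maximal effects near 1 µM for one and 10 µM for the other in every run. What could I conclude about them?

Let's follow a cell through the month. It divides roughly daily, and with no selective drug listed, its descendants may gradually silence the CMV promoter or be outgrown by low expressers. That could narrow the gap from the empty-vector line. But on any given day both compounds meet the same population, and we normalise to that plate's controls. Drift would have to affect the compounds very differently to create a tenfold separation, and the same half-maximal values in all three runs argue against it mattering.

Now we put the cell in its well. Overnight it takes up whatever compound the serum leaves free, while continuing to make, use and export porphyrin. Its fluorescence could fall because ABCB6 is inhibited, but also because haem synthesis slows, export rises or the cell becomes unwell. Live-cell gating removes dead cells, though it does not exclude those other routes. This limits what we can say about mechanism without undoing the measured ranking. A fall toward the empty-vector level, with viability preserved and little effect on that line, would support an ABCB6-related action, although its low starting signal makes it an imperfect test.

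Finally, the cell waits for the cytometer, cooling and perhaps losing a little porphyrin. It remains in its compound if we sample directly, and a wait of tens of minutes is short beside overnight exposure. That is very unlikely to shift one curve tenfold.

We can conclude that both compounds reproducibly lower porphyrin fluorescence in these cells, and that the 1 µM compound is about ten times more potent under these conditions. It is the one to prioritise on potency, provided its maximal effect and viability are comparable. These are cellular potencies, so establishing direct ABCB6 inhibition or relative binding affinity would need a transport or binding assay.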